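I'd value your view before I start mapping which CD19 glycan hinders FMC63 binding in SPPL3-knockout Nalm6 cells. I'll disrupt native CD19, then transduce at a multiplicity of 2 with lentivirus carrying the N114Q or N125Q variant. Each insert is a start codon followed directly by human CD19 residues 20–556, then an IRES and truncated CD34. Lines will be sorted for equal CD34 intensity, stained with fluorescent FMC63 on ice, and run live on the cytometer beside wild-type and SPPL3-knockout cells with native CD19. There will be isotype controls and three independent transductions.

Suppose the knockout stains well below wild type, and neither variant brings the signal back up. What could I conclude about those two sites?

Starting at residue 20 removes CD19's signal peptide, and you haven't supplied a replacement. Without one, the extracellular domain won't enter the ER properly, so I'd expect essentially no correctly displayed CD19. Would the CD34 sort reveal that? No, because CD34 is translated separately from the IRES and reaches the surface regardless. With native CD19 disrupted, both variants should stain near isotype, whatever those glycans do.

So you couldn't conclude anything about either site. I'd rebuild with residues 1–19 or a CD8α leader, include an unmutated construct, and confirm comparable surface expression using an extracellular tag. Then FMC63 signal relative to that tag would tell you whether either mutation restores binding.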